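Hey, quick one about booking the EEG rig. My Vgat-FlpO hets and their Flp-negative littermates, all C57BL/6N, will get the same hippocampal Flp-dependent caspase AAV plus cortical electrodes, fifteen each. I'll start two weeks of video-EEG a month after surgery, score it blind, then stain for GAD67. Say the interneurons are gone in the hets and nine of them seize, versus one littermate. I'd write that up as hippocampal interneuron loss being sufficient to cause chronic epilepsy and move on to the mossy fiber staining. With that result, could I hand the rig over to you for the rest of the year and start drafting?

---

Nine of fifteen against one of fifteen would be a convincing difference. Both groups share the virus, surgery, electrodes and background, so those alone are unlikely to explain it, and blind scoring limits bias. Seizures four to six weeks after injection are also well beyond the acute surgical period, provided they recur in individual animals. GAD67 expression changes with activity, but seizures tend to raise it in surviving cells, so a broad disappearance would reasonably indicate ablation.

That leaves the other difference between the groups. Every ablated mouse also carries FlpO inserted into the gene for the vesicular GABA transporter, and no control does. Such insertions are designed to preserve expression, but they can alter the amount or function of the transporter. If this one does, inhibitory neurons throughout the brain may have been releasing less GABA since development, and any resulting seizure tendency could grow with age or emerge after surgery. Having one normal allele makes this less likely, but Flp-negative littermates cannot test it. Neither can an apparently healthy colony, because brief seizures are easily missed without EEG.

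Mossy fiber staining would not settle the matter, since sprouting can follow seizures whatever started them. Ablation would remain the likelier explanation, but a claim of sufficiency depends on showing that the hets do not seize with their interneurons intact.

The rig should therefore stay booked for one more group, ideally run concurrently: age-matched Vgat-FlpO hets given a Flp-dependent fluorophore AAV of the same serotype and dose, with identical electrodes and blind recording. If they are as quiet as the negative littermates, the conclusion is supported in this line and the rig can be handed over. Drafting can begin meanwhile, but the two-group result alone is not enough to give up the booking.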